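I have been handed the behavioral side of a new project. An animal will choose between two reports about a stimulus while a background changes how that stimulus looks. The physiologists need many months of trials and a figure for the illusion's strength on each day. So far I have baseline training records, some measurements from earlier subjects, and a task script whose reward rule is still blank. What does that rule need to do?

A perceptual shift changes with the background, whereas a general response preference should appear in every condition. That lets me separate them, provided I mix in neutral trials.

I need that separation because the animal will learn whatever pays. Physical scoring pays it to cancel the illusion. Could I just withhold reward on ambiguous trials? No, its other mistakes would still cluster on one side. Random or guaranteed rewards leave the same pressure.

So I'll fit cumulative normals together, with lapses, giving each a midpoint of P_c + D. D is the shared preference, and P_c is the background's perceptual shift, pinned to zero when neutral. I'll update trial by trial and divide the rewarded answers at the posterior mean of P_c only. Earlier subjects will supply priors, or that dividing line would lurch about for hundreds of trials.

This must run from the first exposure, since learned compensation would pass for perception. The evidence is slim, so I'll test simulated learners with deliberately wrong priors. Steady estimates alone won't prove me right.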